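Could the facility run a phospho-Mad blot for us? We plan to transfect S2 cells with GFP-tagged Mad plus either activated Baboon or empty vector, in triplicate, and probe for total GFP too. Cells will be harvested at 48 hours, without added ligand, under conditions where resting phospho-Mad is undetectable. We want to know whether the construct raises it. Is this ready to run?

The usual worry is antibody cross-reaction with phospho-dSmad2, but your tag moves Mad well clear of that band.

You are also flooding cells with a protein that shares a partner with a resident one, which can shut down whatever the resident was doing. In reconstituted DNA repair, a mismatch sensor nearly erases a polymerase's background product, possibly by taking the clamp they both bind. In wing discs, Baboon likewise lowers phospho-Mad, probably by depriving BMP receptors of their partner Punt. Such a fall requires an existing signal, however, and your resting cells have no measurable signal to lose.

Send the samples as planned. We'll normalise the tagged phospho-Mad band to GFP, and read any rise over empty vector as the construct's effect.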